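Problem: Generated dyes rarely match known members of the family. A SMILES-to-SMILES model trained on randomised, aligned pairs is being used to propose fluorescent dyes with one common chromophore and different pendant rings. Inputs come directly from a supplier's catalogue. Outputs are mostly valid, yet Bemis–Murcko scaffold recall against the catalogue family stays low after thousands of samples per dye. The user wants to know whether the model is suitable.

Likely cause: The catalogue strings may begin in pendant groups. Aligned training seems to teach a model to reproduce the opening of a string and vary its later parts, leaving a late-written chromophore vulnerable. Extra sampling leaves that bias in place.

Remedy: Above all, write the chromophore first. Define it as a substructure, renumber the atoms at random many times, and produce non-canonical SMILES. Inspect RDKit's _smilesAtomOutputOrder and retain one string per dye that leads with the chromophore and completes it earliest. Setting the root atom is not enough, as the traversal can exit early. If the chromophore must stay fixed, supplying its opening tokens to the decoder may help somewhat more, but check that pendant positions remain editable. Sample at temperature 1.2.

Verification: Evidence is limited and may not extend to dyes. Rerun a few at the same budget and confirm that both chromophore retention and recall increase, excluding each dye's own scaffold.

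Limits: Do not apply this to a model trained solely on canonical SMILES. To replace the chromophore, lead with the fragment you intend to keep.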